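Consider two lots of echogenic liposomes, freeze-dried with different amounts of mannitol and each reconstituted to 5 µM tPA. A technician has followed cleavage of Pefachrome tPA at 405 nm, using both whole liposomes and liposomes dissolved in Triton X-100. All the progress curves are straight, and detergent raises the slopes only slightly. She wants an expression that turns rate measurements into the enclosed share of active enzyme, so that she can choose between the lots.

Start with what contributes to a slope. Let X be the activity of exposed tPA, E the full activity of enclosed tPA, and f the fraction of E expressed in whole liposomes. Let t be the factor by which Triton changes free tPA activity.

Whole liposomes give A = X + fE, and dissolved liposomes give C = t(X + E). Writing C′ = C/t, the familiar calculation becomes:

(C′ − A)/C′ = (1 − f)E/(X + E).

This equals the enclosed share only when f is zero. In freeze-dried echogenic liposomes, f can approach one for small peptides, so the answer approaches zero regardless of loading.

We therefore need to eliminate X. The protein inhibitor PAI-1 does so without reaching E, leaving B = fE. Detergent plus PAI-1 eliminates both terms, leaving only a background, D. Thus the apparently uninhibitable activity in B is the term we sought. When f is near one:

**Percent enclosed = 100 × E/(X + E) = 100 × B/A.**

To obtain these rates, prepare all four conditions at equal volume for each lot and for matched free tPA, in 20 mM HEPES, 130 mM NaCl, pH 7.4. At room temperature, allow five minutes with 0.5% Triton, followed by five with active PAI-1 in two- to fourfold molar excess over total tPA. Make a 40-fold dilution and further serial dilutions in buffer with 1 mg/mL BSA. Mix 100 µL with 100 µL of 2 mM substrate, and use blank-corrected initial slopes proportional to concentration.

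The algebra assumes complete inhibition, so free tPA must be nearly inactive with PAI-1, B must withstand additional inhibitor, and D must be much smaller than B. State 100 × D/C with the result.

Laboratories disagree on how much lysis adds, so test f by comparing C′ with A in each lot. If C′ is clearly greater, A − B still equals X, giving **100 × [1 − (A − B)/C′]**. Either expression measures shielding without proving a luminal location.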